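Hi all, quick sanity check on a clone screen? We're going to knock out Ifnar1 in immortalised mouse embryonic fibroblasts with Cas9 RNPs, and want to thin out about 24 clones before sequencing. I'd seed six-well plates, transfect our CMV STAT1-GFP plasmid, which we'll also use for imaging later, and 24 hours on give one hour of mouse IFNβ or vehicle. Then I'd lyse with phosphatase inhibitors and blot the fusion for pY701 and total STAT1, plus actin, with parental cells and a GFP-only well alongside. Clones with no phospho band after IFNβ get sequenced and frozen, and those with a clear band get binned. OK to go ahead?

The plasmid is there to supply STAT1, but transfecting it also puts DNA into the cytosol. Fibroblasts with working cGAS and STING respond by secreting type I interferon, so any clone that still has its receptor may spend much of those 24 hours stimulating itself. That induces USP18 and SOCS1 and drives IFNAR1 off the surface. By the time you add IFNβ, an unedited clone could be refractory enough to resemble a knockout. Immortalised lines vary in DNA sensing, so this is a risk, but it acts on exactly the pathway you are scoring.

The controls would only partly reveal it. Vehicle lanes might show residual phosphorylation, although that can fade while desensitisation persists. A good parental response would not vouch for subclones that take up or sense DNA differently, and the GFP-only well receives DNA too. Sequencing would eventually expose the false knockouts, but the screen would have saved you little.

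The fusion brings its own difficulty. CMV-driven expression will vary between clones, so poor transfection could hide a response, while heavy expression could make background phosphorylation through other receptors look like a clear band. That second error would put a real knockout in the bin, although results differ between labs on whether such background occurs without interferon signalling. The remaining steps are sound: mouse IFNβ needs IFNAR1 to activate STAT1 appreciably, one hour is within the response window, and the inhibitors preserve the phosphate during lysis.

Nothing in this screen requires the fusion, because fibroblasts have their own STAT1, which antibodies recognising the mouse protein will detect. Drop the transfection and save the plasmid for imaging. Treat untransfected clones and parental cells with IFNβ or vehicle, blot endogenous pY701, total STAT1 and actin, and sequence and freeze the clones that contain STAT1 but fail to phosphorylate it.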